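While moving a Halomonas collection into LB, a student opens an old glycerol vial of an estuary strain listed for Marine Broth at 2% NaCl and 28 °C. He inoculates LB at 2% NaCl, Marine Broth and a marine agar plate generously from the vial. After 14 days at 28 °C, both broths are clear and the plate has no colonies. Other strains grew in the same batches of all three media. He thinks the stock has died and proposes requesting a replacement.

Replace the stock, as he proposes, and revive the new one in Marine Broth.

**1. When would a clear LB tube point to the salt concentration?**

It would do so when the same inoculum grew in its marine medium but failed in LB at matched NaCl. Halomonas strains often need more salt in LB. That pattern calls for LB at 8% total NaCl, with 2% as the fallback, before any search for missing nutrients.

**2. Which observation settles the reading here?**

The vial also gave nothing in the strain's recommended medium, at the right temperature and with ample time. A shift in salt requirement on moving to LB cannot explain failure in Marine Broth. Since those batches supported other strains, a nonviable stock is the straightforward explanation.

**3. What should he record and do next?**

He should record that the vial yielded no growth and that the strain's ability to use LB remains unknown. He should then obtain a backup vial or fresh culture, confirm growth in Marine Broth, and freeze new stocks before resuming the transfer.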